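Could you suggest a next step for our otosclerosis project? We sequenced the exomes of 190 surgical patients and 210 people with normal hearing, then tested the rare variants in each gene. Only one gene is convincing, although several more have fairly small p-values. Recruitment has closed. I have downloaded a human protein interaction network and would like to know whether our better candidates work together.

Use HotNet2, and expect to give it just 20 genes. Calculate Benjamini–Hochberg q-values across all tests and select network genes below 0.5. If that yields fewer than 20, as it usually does, select the network's top 20 by p-value, significant or not. Set their heat to −log p and everything else to zero.

HotNet2 picks connected candidates from your list, so a strict cutoff loses real genes and may prevent it from running. Stretching to 50 or 100 can make most reported genes false, and local false discovery rate inflections give unstable cutoffs.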